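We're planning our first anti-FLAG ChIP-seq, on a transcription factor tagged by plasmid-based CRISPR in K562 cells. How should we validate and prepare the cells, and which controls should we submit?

I'd use two independent, validated, Cas9-free clones, with untagged K562 put through the same FLAG ChIP as the key control. Check your plasmid map first, because pX330, pX458 and pX459 encode 3xFLAG-Cas9, which can give guide-directed peaks that parental cells won't reveal. Allow two to three weeks for plasmid loss, then confirm by Cas9 PCR and blot, since it sometimes integrates.

Sequence both junctions and any untagged alleles, remembering that K562 is roughly triploid. Look for a correctly sized FLAG band that falls on knockdown, nuclear staining, and parental levels of the factor and a few target genes. Test for mycoplasma too.

Harvest 20 million cells per IP at 0.5 to 0.8 million per ml and over 90% viability. Fix in fresh 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine, wash in cold PBS and snap-freeze, including spare pellets for a sonication time course. Shear to 200 to 500 bp, save 2% as input, and incubate overnight with about 5 µg M2, capturing on protein G magnetic beads.

Submit at least two biological replicates, ideally two per clone, their inputs, and two untagged FLAG ChIPs processed alongside. IgG adds little beyond these. Untagged samples yield very little DNA, so ask the facility to prepare them regardless. Aim for 20 to 30 million uniquely mapped fragments per sample.

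Before submitting, run qPCR at two or three expected sites and two negative regions, looking for at least fivefold enrichment that is absent in untagged cells. If it is weak, try 2 mM DSG for 30 to 45 minutes before formaldehyde, which helps with indirectly bound factors. CUT&RUN is a good fallback if fixation masks the tag.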